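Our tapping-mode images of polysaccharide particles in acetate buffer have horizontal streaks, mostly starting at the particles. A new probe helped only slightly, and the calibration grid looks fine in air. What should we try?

Most likely the tip is nudging or dragging loosely attached particles. Streaks that start at the particles, together with a clean grid image, point to weak adhesion or too much force.

First, retune close to the surface, raise the amplitude setpoint until you almost lose contact, then lower it just enough to track. Slow to 0.5 to 1 Hz and increase the gain to just below ringing. Compare trace and retrace, then zoom out. Missing or displaced particles mean poor attachment. Tails that switch sides with scan direction while the particles stay put mean feedback lag, which needs a slower scan or slightly lower setpoint.

If they move, change the surface. For neutral or anionic particles, coat fresh mica with 0.01% poly-L-lysine for five minutes and rinse, or use APTES mica. Cationic particles such as chitosan usually prefer bare mica. Adsorb for 15 to 30 minutes, then rinse gently with filtered buffer, keeping the surface wet. This removes loose material that can foul a new tip within a few scans.

If streaks persist, use a soft cantilever of around 0.1 N/m in a force-curve mode such as PeakForce or QI at 100 to 200 pN. As a last resort, dry the particles on and rehydrate them, accepting that their shape may change.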